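Staining whole mouse embryos for RNA is meant to reveal when a gene switches on. In dense facial tissue, however, faint early expression can go unseen, possibly because probes enter poorly. Frozen sections can reveal it where extra probe fails.

Catheter pieces implanted under rodent skin serve to test antibiotics. Intact tubes become plugged with tissue, probably sheltering the bacteria, so an active drug can seem useless unless the tubes are split beforehand. Both methods depend on an agent getting inside.

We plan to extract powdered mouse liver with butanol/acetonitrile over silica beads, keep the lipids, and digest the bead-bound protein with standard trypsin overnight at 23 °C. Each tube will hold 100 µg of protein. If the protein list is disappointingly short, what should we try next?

Trypsin also has to penetrate something compact, and unreached targets read as missing. Protein aggregate may act like the plug, making liver proteins seem undetectable. It cannot be sliced open, so change the digest.

In cultured cells, rapid trypsin at 60 °C identifies about a quarter more proteins, even though overnight digestion leaves fewer missed cleavages. Test whether liver follows suit.

1. Suspend fresh bead preparations in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide.
2. Shake with heat-stable trypsin at 1:10 for 40 minutes at 60 °C.
3. Compare with overnight digests, four replicates each, putting identifications and coverage above missed cleavages.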